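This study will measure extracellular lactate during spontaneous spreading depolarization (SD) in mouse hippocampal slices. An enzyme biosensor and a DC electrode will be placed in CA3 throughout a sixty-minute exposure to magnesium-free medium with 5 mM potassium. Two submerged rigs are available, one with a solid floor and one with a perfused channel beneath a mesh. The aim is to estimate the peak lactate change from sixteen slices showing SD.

The solid-floored rig supplies only the upper slice surface, which cuts expected SD incidence in mice from around 80% to around 20%. Treating the rigs as interchangeable would waste tissue and mix different metabolic conditions.

All primary recordings will therefore use two-sided perfusion, requiring about 16/0.8 = 20 slices, against 80 on the solid floor. Rats will not be substituted, because submersion yields mainly seizure-like activity in that species, with little or no SD. Since these planning rates have limited replication, we will revise the slice total using our initial yield.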